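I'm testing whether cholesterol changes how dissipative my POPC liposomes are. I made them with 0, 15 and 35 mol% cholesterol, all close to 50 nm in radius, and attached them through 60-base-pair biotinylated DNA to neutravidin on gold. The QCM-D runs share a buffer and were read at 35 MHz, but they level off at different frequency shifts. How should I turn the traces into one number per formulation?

Your unequal plateaus matter. With tethered liposomes, |Δf| is proportional to coverage while ΔD follows roughly its 0.85 power, so twice the binding looks about 10% less dissipative by ΔD/|Δf|. That ratio has no reachable dilute limit, so save linear extrapolation for directly adsorbed particles.

Set both signals to zero immediately before adding liposomes. Plot binned binding data logarithmically, omitting points lost in drift, and check for parallel lines with slopes around 0.85. Fit ΔD = a|Δf|^0.85 to every formulation, holding the exponent fixed. Your number is a, quoted with exponent, units and fitted range.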